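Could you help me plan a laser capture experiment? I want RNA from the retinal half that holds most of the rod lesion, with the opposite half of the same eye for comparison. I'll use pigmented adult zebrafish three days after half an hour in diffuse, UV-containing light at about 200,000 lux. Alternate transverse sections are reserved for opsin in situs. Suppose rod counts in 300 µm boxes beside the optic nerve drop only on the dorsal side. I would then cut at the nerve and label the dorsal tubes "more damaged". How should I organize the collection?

Those labels would tie your expression results to the wrong half. Under your conditions, counts beside the nerve do show rod loss only dorsally, but the central rod lesion runs about three times as far ventrally as dorsally from the middle of the arc. The nerve is itself in the ventral half, so your "dorsal" piece would contain the whole dorsal half plus a strip of ventral retina. That strip probably holds most of the band.

Map the damage before you cut anything.

1. On each in situ section, draw a line along the entire retina from margin to margin. Mark the position halfway along that line. This is the step that determines whether your tubes really contain halves.
2. Outline the rod lesion wherever rhodopsin signal has fallen by 50% or more. The loss is graded, so keep that rule for every eye.
3. Measure the lesion on each side of your mark, divide each length by half the arc, and multiply by 100. Record these values as extents, since they do not tell you what share of the rods died.
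4. Repeat the mapping for each cone probe with its own borders. Expect the much broader UV cone lesion to be mainly dorsal, which means the half with less rod lesion is no uninjured control. Collect matching halves from unexposed fish for that purpose.
5. Trace the neighbouring capture section in the same way and cut it at its own halfway point.
6. Label tubes by fish and anatomical half, and attach the extent for each subtype to the sample record.

When you interpret the RNA, remember that the far ventral retina is spared, so the ventral sample will mix lesioned and spared tissue. Cut at the arc midpoint, and let each eye's rhodopsin map decide which tube represents the larger rod lesion.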